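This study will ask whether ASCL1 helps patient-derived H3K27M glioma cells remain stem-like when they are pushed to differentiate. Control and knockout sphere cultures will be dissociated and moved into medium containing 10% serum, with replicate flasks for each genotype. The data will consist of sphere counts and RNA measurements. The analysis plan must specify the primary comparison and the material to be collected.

The primary comparison will be spheres per flask after four to five weeks of continuous serum. Earlier counts can mislead, because both genotypes attach at first, and in lines such as DIPG-XIII only controls rebuild spheres after two to three weeks of increased death. RNA will be extracted separately from spheres and attached cells, since attached controls can silence ASCL1 and resemble knockouts.

If this line is capable of regrowth, weekly inspection should reveal control spheres returning. If there are none by about week ten, we will adopt a different assay.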